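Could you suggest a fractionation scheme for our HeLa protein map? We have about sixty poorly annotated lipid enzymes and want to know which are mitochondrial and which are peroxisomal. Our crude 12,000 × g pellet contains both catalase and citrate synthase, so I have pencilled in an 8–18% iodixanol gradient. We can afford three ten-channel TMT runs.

Try differential centrifugation first. Organelles sharing a pellet can still give distinct profiles, probably because sedimentation scales with diameter squared, whereas your gradient may band this pair together.

Lyse gently in isotonic, detergent-free sucrose and clear at 200 × g. Collect nine pellets at increasing forces up to 120,000 × g, plus the supernatant. Quantify each replicate in one multiplex, normalise each protein to sum to one, and compare with markers.

Watch for peroxisome/ER, ER/plasma membrane and lysosome/mitochondrion overlap. Evidence is limited and laboratories differ, so blot pilot fractions for markers first.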